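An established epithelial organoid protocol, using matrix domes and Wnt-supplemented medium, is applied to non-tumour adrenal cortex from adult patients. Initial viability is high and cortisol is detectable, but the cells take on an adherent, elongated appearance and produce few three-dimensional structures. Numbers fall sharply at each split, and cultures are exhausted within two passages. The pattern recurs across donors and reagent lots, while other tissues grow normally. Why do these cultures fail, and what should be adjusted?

Most likely, the domes are the problem. They suit stem cells that can each build an organoid, whereas adult cortical cells have limited proliferative capacity and form organoids by self-assembly, which a gel probably hinders. Embedded cells tend to grow adherently and be lost at passaging. Early cortisol may simply reflect surviving input cells.

The adjustments, in order, are these:

- Omit the matrix. Seed about 30,000 cells per well in low-attachment 24-well plates and feed every three days, retaining the floating aggregates. These should form within a week.
- Keep the Wnt-supplemented medium, as WNT3A and EGF support initial growth. Include FGF2, FGF7 and FGF10 at 50, 25 and 100 ng/mL respectively for structural integrity. If cortisol is weak, try 1 nM ACTH.
- Fibroblasts may be taking over. If so, pre-plate for 30 to 60 minutes.
- Splitting can kill fragile, lipid-rich cells. Passage as clusters with 10 µM Y-27632.
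- Trimming may remove subcapsular progenitors. If expansion matters, culture the outer cortex separately.

The quickest discriminator is SF-1 staining of the elongated cells. Negative cells point to stromal takeover, whereas positive cells are cortical cells that have spread. Other matrices might work, so if you need one, compare it with suspension by counting viable cells before and a day after splitting.

Even in suspension, expansion falls after about passage three, so collect material by then and judge success by ACTH-stimulated cortisol. If growth remains poor, use fresh aggregates within two weeks, and H295R cells for experiments needing large numbers.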